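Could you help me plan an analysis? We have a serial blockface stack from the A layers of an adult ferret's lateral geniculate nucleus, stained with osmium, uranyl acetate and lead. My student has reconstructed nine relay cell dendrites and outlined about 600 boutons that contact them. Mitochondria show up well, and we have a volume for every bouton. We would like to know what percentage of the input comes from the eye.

Most people would begin by counting the large boutons with pale mitochondria and calling them retinal. That total may be too high. Interneuron dendrites form vesicle-filled terminals, called F2 boutons, which reach similar volumes and can have pale or ambiguous mitochondria. Blockface images may not resolve the flattened vesicles and symmetric synapses that would give them away, so I would rely on their connections.

1. Score each bouton's mitochondria over consecutive sections as pale, dark, ambiguous or absent. Apply no size cutoff, since many pale boutons are small. Keep those without mitochondria in the total and inspect their parent axons, which usually contain dark ones.
2. Search the entire surface of every pale or ambiguous bouton for incoming synapses. Any bouton that both receives and makes synapses is F2. Give this step and the next most of your time.
3. Follow the other candidates toward their parents. A dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin. Leave truncated or unclear cases unresolved.
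4. Reinspect triads, where a retinal bouton contacts both a relay dendrite and an F2 bouton that synapses on that dendrite. If one "retinal" bouton receives a synapse from another, the recipient is probably F2.
5. Report a putative retinal fraction of R/N to (R+U)/N, where N counts all boutons, R the candidates that passed and U the unresolved ones. This range covers classification uncertainty only. Say how many pale boutons were F2.
6. Split the results by branch order and dendrite type, because triad-bearing dendrites are likely to be most affected.

The evidence comes from limited mouse material, labs' findings differ, and the size of the overcount is unknown. To learn whether it matters in ferret, have a colleague score mitochondria blind in a set that includes your confirmed interneuron terminals. Until the screening is done, describe your count as putatively retinal and possibly including interneuron terminals.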